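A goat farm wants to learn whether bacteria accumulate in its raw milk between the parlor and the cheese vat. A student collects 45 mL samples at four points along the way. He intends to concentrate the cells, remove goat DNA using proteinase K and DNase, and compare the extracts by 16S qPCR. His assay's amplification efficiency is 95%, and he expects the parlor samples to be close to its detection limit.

Add EDTA to every sample while it is still whole milk.

**1. How is this done, and why not wait for the pellet?**

Stir 3 mL of 0.5 M EDTA (pH 8.0) and 2 mL TE into each sample, then pellet at 4 °C for 20 minutes at 13,000 × g. Without this, casein sediments into a clot that probably obstructs proteinase K. A nominally sufficient dose applied briefly afterward is a poorer substitute, costing close to two cycles in cow's milk.

**2. What would a two-cycle delay mean for his assay?**

The fold difference is (1 + E)^ΔCt. With efficiency E = 0.95, that is 1.95², or about 3.8. Parlor samples could fade into the blanks, and mixing the two orders could suggest contamination where none occurred.

**3. Can he assume the same gain in goat's milk?**

No. Goat's milk is also rich in casein, so a benefit is plausible, but the figure rests on sparse evidence from cows. He should process replicate portions of one batch both ways, inspect the pellets and compare Ct values, using diluted templates to check for inhibition.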